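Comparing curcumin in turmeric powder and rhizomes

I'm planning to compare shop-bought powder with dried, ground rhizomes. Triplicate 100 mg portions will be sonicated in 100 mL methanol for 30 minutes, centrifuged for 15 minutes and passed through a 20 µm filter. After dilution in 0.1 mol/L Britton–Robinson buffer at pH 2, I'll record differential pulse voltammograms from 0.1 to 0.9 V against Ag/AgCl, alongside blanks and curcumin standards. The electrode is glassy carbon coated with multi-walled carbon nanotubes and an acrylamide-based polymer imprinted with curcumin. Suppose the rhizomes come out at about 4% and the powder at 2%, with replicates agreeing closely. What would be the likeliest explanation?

I'll follow the curcumin from the solid. At 4% and 2%, each portion holds 4 or 2 mg, giving roughly 110 or 54 µmol/L in methanol. That is far below saturation, and thirty minutes of sonication in so much solvent should recover most of it from either ground material. Coarse rhizome particles might retain some, but that would narrow the gap. Centrifuging and filtering remove solids while dissolved curcumin passes, and any fines getting through have already been extracted.

Next comes the buffer. Acid protects curcumin from the rapid breakdown seen at alkaline pH, but its water solubility is low, so I would dilute to around a micromolar or below, with methanol matched in the standards. Precipitation would preferentially lower the stronger extract, so it would not create this difference either.

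At the electrode, I wonder whether co-extracted oils or other constituents could foul the film or alter binding. To explain the result, they would have to halve the powder's response relative to the rhizomes'. Both are turmeric matrices, starting at only 1 mg of solid per mL and then diluted further, so such unequal suppression is unlikely. Demethoxycurcumin and bisdemethoxycurcumin may bind and oxidise too, making the figures closer to curcumin equivalents. However, they are usually the minority in both materials, and a shift in their proportions is unlikely to double the signal.

The likeliest explanation is that these rhizomes really contain about twice as much curcumin as this powder. Both values are plausible for turmeric. Cultivar, growing conditions, blending, processing and light exposure during storage could all leave a shop powder poorer. The measurement cannot tell me which is responsible, and 2% is not in itself evidence of adulteration.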